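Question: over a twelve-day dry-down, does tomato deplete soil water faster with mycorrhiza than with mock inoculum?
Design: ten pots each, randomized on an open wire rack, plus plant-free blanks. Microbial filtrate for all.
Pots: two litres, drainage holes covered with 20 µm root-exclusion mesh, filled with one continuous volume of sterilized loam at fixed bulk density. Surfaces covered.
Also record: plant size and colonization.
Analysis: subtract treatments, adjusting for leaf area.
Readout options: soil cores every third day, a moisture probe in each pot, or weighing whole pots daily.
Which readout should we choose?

Water in these pots can stay in the loam, enter the plant, drain from the bottom or evaporate. Drainage should be finished once the pots have settled after their last watering, which is the natural start of a dry-down. The covers limit surface evaporation, and the plant-free blanks estimate what still escapes there and through the holes. What remains is overwhelmingly transpiration.

The mesh makes me pause, because hyphae can cross 20 µm openings while roots cannot. If the pots stood on wet matting or a shared tray, the fungus could reach water unavailable to the controls. On an open wire rack, though, there is only air beneath them. There is also no internal compartment, so any water that hyphae move through the loam stays within the same pot until it leaves through the plant or evaporates.

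Such redistribution matters more for local measurements. A probe samples a small region, and mycorrhiza may change where roots draw water, so its reading could differ between treatments even with equal total depletion. Contact with the soil can also worsen as loam dries. Cores share that sampling problem, remove soil and water, cut roots and hyphae, and give only a few time points. A balance integrates the whole volume without disturbing it.

A balance does count water retained in new tissue as still present. Over twelve days of declining supply, however, that gain should be small beside the hundreds of grams that tomato can withdraw from two litres of loam. Larger mycorrhizal plants could simply use more water, but size is recorded and the leaf-area adjustment addresses it. The common filtrate reduces differences in other microbes, and colonization scoring will show whether the inoculation took. Finally, both groups may end up similarly dry, so the speed of depletion is best seen in closely spaced readings along the way.

Daily whole-pot weighing gives that curve and measures the quantity in the question most directly, so that is the readout I would choose, with the design left as it is.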